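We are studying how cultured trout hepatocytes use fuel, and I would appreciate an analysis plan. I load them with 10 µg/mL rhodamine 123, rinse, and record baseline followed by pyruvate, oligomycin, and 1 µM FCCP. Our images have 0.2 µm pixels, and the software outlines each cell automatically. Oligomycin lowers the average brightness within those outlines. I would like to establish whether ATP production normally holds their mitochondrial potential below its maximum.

Your conclusion depends on whether dye actually leaves the cytosol. At this loading, mitochondrial fluorescence is quenched and presumed constant, yet it makes up most of the light within each outline. In insulinoma cells, oligomycin can dim it and imitate hyperpolarization. Whether trout hepatocytes behave similarly is uncertain, but your images let you check.

Start by making a spatially high-pass filtered copy of each recording so that only mitochondria stand out. Collapse it into a maximum projection over time, which reveals everywhere they have traveled. Place a region in an untouched part of each nucleus, where dye follows the cytosolic concentration. Read those regions from the unfiltered recording, remove background, normalize to baseline, and verify a rise with FCCP.

Next, follow mitochondrial brightness in the filtered copy. A nuclear decrease after oligomycin supports your hypothesis. Steady nuclei alongside fading mitochondria and cell averages point to an optical artifact, although the cells may still be making ATP.

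Treat the amplitudes as semiquantitative, and confirm your conclusion with nonquenching TMRM and a plasma membrane potential indicator.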